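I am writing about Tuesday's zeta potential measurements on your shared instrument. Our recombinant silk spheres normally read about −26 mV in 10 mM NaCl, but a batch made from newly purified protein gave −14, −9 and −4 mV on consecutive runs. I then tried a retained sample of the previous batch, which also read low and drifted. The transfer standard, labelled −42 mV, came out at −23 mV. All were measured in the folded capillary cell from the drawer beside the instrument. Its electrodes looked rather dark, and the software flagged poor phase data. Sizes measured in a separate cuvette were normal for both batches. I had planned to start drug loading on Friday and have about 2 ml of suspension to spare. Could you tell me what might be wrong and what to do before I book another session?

The capillary cell is almost certainly the problem, most likely through degraded electrodes. A standard reading −23 mV instead of −42 mV puts the fault in the measurement, and the dark electrodes, poor phase data and drifting older batch all fit. Discard Tuesday's zeta values; they give you no reason to doubt the new protein.

Get a new cell, since cleaning won't restore damaged electrodes. Wet it with ethanol, rinse thoroughly with filtered water and fill without bubbles. Run fresh transfer standard first, and continue only if it meets its stated tolerance, usually about 10%. If it fails, save your sample and have the instrument manager check the contacts and instrument.

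Once it passes, rinse well and measure the retained batch, then the new one, in 10 mM NaCl at your usual pH. A fill takes about 0.8 ml, so diluting 50 to 100 µl to 1 ml should do if the count rate is adequate. Take three readings with a minute between them to limit heating, and keep that cell for your own use.

A short booking should cover this, and I would keep Friday's loading in the diary. If you can't get a slot beforehand, set aside 200 µl of unloaded spheres to measure afterwards.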